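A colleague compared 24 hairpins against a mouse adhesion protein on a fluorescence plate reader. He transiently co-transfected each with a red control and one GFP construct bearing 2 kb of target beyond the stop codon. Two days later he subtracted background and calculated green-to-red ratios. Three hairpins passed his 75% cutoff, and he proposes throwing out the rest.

Keep all 24 and rescreen them against separate reporters containing about 400–650 bp of target apiece. Using a common construct looks even-handed, yet a 2 kb insert can push useful hairpins below the cutoff, especially when their sites lie well away from GFP. Reading whole wells does nothing to remove this effect of the transcript.

He should choose native windows around the mapped sites, omit untargeted stretches, and include a shared site in adjoining windows. Each window belongs just after the stop codon, in sense orientation, in his existing backbone. Each hairpin is then read against its own window at 48 hours.

Every reporter requires a non-targeting control and an empty-vector baseline. With background-corrected green and red readings G and R, and baselines G₀ and R₀, knockdown in percent equals 100 × [1 − (G/G₀)/(R/R₀)]. His cutoff can stay, provided R/R₀ is around one.

The window size is a working guide drawn from limited flow data. Where adjoining windows disagree, he should retest the site closer to GFP, and the mouse transcript itself should settle the final selection.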